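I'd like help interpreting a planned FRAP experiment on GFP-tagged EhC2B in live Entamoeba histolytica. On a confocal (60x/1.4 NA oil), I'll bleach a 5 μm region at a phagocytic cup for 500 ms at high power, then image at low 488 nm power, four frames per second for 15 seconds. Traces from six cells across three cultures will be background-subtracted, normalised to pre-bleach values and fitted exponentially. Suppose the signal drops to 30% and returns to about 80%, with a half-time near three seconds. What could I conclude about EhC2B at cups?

The natural reading is that most EhC2B at the cup exchanges within seconds. The apparent mobile fraction is (80 − 30)/(100 − 30), or about 70%. Free cytosolic diffusion would refill a region this size in well under a second, so a three-second half-time suggests transient binding or hindered movement at the membrane or cortex.

What could undo this is the cup itself changing. Entamoeba moves and remodels quickly, so a cup that leaves the region, closes or recruits more protein could distort the trace. Your movies will show this, so follow the cup and use cells in which it persists in focus. Loss of total fluorescence matters less, because the region is a small part of a large cell and imaging is brief, although it could account for some of the missing 30%.

For cups that persist through the recording, the straightforward reading holds. GFP-EhC2B is largely dynamic there, turning over with a half-time near three seconds, and at most roughly 30% fails to exchange within 15 seconds.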